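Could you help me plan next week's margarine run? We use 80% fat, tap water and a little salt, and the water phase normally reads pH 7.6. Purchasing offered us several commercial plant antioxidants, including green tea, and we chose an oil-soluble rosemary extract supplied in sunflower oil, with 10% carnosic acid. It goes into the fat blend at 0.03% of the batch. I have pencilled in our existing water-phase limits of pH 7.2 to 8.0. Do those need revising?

Keep your existing limits and run the batch as planned, expecting a pH close to the usual 7.6.

A large drop is a concern with water-soluble preparations, such as some green tea powders. Their undeclared portion may contain acid, possibly added for stability, which dissolves in the small water phase and exhausts its bicarbonate. A prediction from the active compound can then be two or more units too high.

Your extract is oil-soluble and carried in sunflower oil. The low active content therefore gives no reason to suspect a water-soluble acid blend. Carnosic acid itself, despite its name, is present at only 30 mg/kg and stays largely with the fat.

Disperse the extract in the warm fat blend, prepare the brine as always, and emulsify on your normal settings. For the routine release check, melt a sample at 80 °C until it separates, draw off the water, cool it to room temperature and read the pH against your current range. There is no need to add a buffer or adjust the water.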